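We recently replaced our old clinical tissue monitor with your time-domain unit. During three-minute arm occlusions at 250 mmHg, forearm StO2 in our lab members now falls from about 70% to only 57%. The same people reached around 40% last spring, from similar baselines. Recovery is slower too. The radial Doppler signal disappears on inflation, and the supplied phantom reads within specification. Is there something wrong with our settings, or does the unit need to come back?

It's very unlikely that the unit needs to come back. The phantom passes, the Doppler supports complete occlusion, and a fall of 13 points in three minutes is what I'd expect for resting forearm measured by time-domain NIRS.

The likeliest explanation is the change of instrument. Most clinical monitors use continuous-wave light with assumed scattering and a proprietary calibration, whereas time-domain systems measure absorption and scattering separately. Some clinical monitors fall over twice as fast from a similar baseline, though the exact cause is uncertain. The gap changes with saturation, so no fixed offset will convert your old readings. A smaller fall also gives a slower recovery in %/s, so compare half-recovery times, which depend less on scale.

Placement could contribute, because fat over the muscle flattens the response. Use the same muscle belly as last spring, ideally with less than about 5 mm of fat, and cover the probe with dark cloth. In the settings, check that the instrument response measurement is current, counts are in range and sampling is at least 1 Hz with little smoothing.

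To confirm, run a five-minute occlusion on a lean volunteer, alongside the old monitor if you still have it, spaced to avoid crosstalk. Expect a steady fall to around 50%, fairly stable total haemoglobin and a clear overshoot. If you see that, collect new reference values and retire the old thresholds. If the trace is flat or erratic, send us the raw files and phantom results.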